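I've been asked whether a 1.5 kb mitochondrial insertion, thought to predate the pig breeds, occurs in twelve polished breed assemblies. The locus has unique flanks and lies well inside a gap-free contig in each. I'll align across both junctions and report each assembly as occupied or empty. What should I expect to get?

Assembly gaps could masquerade as absences, but the locus is continuous in all twelve.

I am, however, looking at a single-copy sequence with a very abundant relative, and a consensus can apparently pick up the relative's bases. In pigs that probably explains insertions of about 90% mitochondrial identity appearing at 98%, and so seeming five times too young. It could have happened in any of these assemblies.

To mislead me, it would have to change something I report. It alters bases inside an insertion that stays between its own flanks, and I am calculating neither identity nor age. An overwritten copy is still an occupied site.

I expect an insertion this old in most or all breeds. I'll score the junctions as planned, calling a site empty only where the flanks join without it.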